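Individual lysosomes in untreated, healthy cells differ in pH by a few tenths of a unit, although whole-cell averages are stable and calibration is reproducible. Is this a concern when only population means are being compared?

No. A spread of a few tenths of a unit is normal, reflecting differences in lysosome maturity, position and recent fusion, plus some measurement noise. With stable cell averages and reproducible calibration, comparing means is sound.

A few habits will keep the comparison fair:

1. Use independent experiments as your n. Average lysosomes within each cell, then cells within each experiment, because lysosomes in one cell aren't independent. Around 20 to 30 cells per condition in three or more experiments is a reasonable start.

2. Average the same way throughout. Whole-cell ratios favour large, bright lysosomes, and the calibration curve is nonlinear, so they can differ slightly from the mean of individual pH values.

3. Keep your conditions within the probe's responsive range, and segment on the pH-insensitive channel if there is one, so that dim lysosomes aren't selectively lost.

When you add a treatment, glance at the distributions once. If they shift together, the mean tells the story. If a tail or second peak appears, also report the fraction above a fixed pH threshold.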